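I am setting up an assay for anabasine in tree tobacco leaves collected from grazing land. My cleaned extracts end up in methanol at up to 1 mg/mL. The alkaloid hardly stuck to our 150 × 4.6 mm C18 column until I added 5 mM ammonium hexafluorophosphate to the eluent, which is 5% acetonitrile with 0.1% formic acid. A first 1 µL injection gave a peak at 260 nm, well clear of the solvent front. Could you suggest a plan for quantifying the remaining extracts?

Change the salt level and the extract solvent before calibrating. Your retention relies on a dilute chaotropic anion, hexafluorophosphate. Under those conditions, even 1 µL of methanolic sample can distort the peak differently on each run. It is less than 0.1% of your void volume, so ordinary volume rules would wrongly reassure you.

1. Raise the salt to 20 mM in the aqueous component, keeping the formic acid. If elution becomes too slow, add acetonitrile or warm the column.
2. Make up extracts and calibrants in mobile phase. Should you have to keep both methanol and 5 mM salt, drop to 0.5 µL.
3. Overlay about six injections of your richest leaf extract, in its final solvent and volume. Inspect shoulders, widths and tailing along with areas.
4. If the traces differ, compare methanol with mobile phase at equal load. Then change the volume at constant mass to distinguish a solvent effect from overload.

These settings rest on limited experience with nicotine, so let the overlay decide whether they suit anabasine.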